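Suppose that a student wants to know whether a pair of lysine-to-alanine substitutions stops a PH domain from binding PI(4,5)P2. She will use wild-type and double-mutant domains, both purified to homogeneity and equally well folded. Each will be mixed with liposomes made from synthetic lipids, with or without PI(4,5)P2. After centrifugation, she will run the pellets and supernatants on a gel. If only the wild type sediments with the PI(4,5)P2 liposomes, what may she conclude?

She may conclude that the mutant has lost lipid binding under these conditions.

More caution is needed when such a mutant loses its localisation in a cell, where membranes carry proteins as well as lipids. The R42A/R93A mutant of the TKS5 PX domain, for example, lacks two separable functions. R42A abolishes binding to lipid strips, yet preserves most endosomal recruitment in cells overexpressing MT1-MMP. R93A spares most strip binding, but abolishes both MT1-MMP association and recruitment. A claim about targeting in cells therefore calls for single mutants, compared for lipid binding, partner association and localisation.

The student's tubes, however, contain only a purified domain, buffer and synthetic lipids. There is no protein partner to lose, and misfolding has been excluded. Whatever else the substitutions might do in a cell, this assay reports on lipid binding.

The ordinary analysis applies. For each sample, she calculates the bound fraction as pellet signal divided by the sum of pellet and supernatant signals, and compares liposomes with and without PI(4,5)P2. She should proceed with the double mutant and report a loss of sedimentation as a lipid-binding defect.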